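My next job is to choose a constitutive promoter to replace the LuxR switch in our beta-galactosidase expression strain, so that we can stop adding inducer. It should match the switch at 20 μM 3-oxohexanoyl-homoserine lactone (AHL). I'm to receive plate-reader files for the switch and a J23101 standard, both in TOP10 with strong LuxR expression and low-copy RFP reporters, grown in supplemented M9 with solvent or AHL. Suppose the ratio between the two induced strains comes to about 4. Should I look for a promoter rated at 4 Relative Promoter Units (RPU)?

A number like that is made by dividing the switch's reporter production rate by the standard's rate, with both cultures sitting in 20 μM AHL. The standard also contains LuxR, and that combination represses J23101 to around a quarter of its normal activity. The repression is selective, so shared treatment doesn't cancel it. A supposed 4 RPU would really be about 1, and I'd be choosing a replacement four or five times too strong. Ratios at ordinary doses would be less inflated, so I can't apply one correction factor to a whole table either.

I need to rebuild the target from the raw files.

1. I'll pick out the J23101 wells given only solvent. They have LuxR without AHL and so escape the repression. Using them is the change that matters most.
2. I'll confirm that the two plasmids agree in backbone, reporter, ribosome binding site and promoter-reporter junction. If they carry the LuxR cassette, I'll ask for uninduced readings with and without it, expecting little effect at low copy.
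3. I'll remove background from fluorescence F and optical density OD, then average S = (dF/dt)/OD over the exponential phase.
4. Since the files will include a dosed standard, I'll compare its S in solvent and at 20 μM, and request an identically treated PLlacO1 strain with LuxR beside it. That promoter is unaffected in these conditions, so I expect only J23101 to drop, showing specific repression. A drop in both would suggest a global effect that changing the denominator won't fix.
5. I'll calculate the target as S(switch at 20 μM)/S(J23101 in solvent), and use that denominator for any other doses too.
6. I'll measure candidate replacements in the same reporter context, against the same AHL-free standard.

I'll choose the candidate nearest the recalculated target, which would be around 1 RPU in this example, and write the standard's LuxR and AHL status beside my recommendation.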